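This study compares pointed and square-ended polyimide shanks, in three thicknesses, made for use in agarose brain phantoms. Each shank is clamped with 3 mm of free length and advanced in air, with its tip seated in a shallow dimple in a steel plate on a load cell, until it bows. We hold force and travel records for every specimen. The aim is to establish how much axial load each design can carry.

The natural first analysis is to average the plateau force for each design and compare the means, and we will do exactly that.

Such averaging can mislead when shanks penetrate agarose. There, blunt or thick tips can open conical cracks and compress the gel, producing slopes tens of times those of straight cuts, and friction can raise force severalfold. Those effects vary between labs and need checking locally by crack imaging and withdrawal measurements. Our tips rest on steel with their shafts in air, so no gel can fracture or grip them.

We will subtract each unloaded baseline and take the plateau at bowing as the buckling load. We will report means with 95% confidence intervals, treating each shank as one replicate, and fit log load against log thickness with tip shape as a factor. Results will be compared with Euler's formula, P = π²EI/(KL)², where E is Young's modulus, I is width times thickness cubed divided by 12, L is free length, and K is about 0.7. Differences will be read as differences in resistance to buckling.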